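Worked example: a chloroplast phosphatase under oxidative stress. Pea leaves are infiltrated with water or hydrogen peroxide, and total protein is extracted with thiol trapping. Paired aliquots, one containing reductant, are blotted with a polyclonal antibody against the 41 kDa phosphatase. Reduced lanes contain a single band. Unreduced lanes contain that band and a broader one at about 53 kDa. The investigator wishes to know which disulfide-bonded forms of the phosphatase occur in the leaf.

A quick assignment of the upper band to phosphatase plus a 12 kDa partner could invent a complex. The Rubisco large subunit (RbcL) dominates leaf protein at 50–55 kDa and can attract more nonspecific antibody signal when unreduced. Neither the plausible mass nor the clean reduced lane establishes identity.

First, superimpose the blot on a total protein stain of the same membrane. A band sharing RbcL's position and outline is provisionally background. Second, compare monomer intensities. A strong extra band with no monomer loss also favors background, although forms can transfer differently. Third, test specificity without reductant. Persistence in a knockout shows that the band is off-target. If no knockout exists, probe parallel strips with preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco.

These controls matter because the effect is sparsely documented, may vary between antibodies, and could conceal a true complex. Meanwhile, report the band as possible RbcL background. Look separately for a slightly faster monomer that reduction abolishes, which would suggest an intramolecular disulfide.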